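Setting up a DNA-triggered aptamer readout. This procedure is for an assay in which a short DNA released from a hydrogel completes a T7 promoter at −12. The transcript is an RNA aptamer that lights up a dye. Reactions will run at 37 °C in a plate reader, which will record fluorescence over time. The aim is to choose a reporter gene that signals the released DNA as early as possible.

1. Start with a continuous non-template strand, and let the released DNA complete the upstream template strand. Sparing the template seems natural, but at 30 °C a non-template nick at −12 slows transcription and roughly doubles the time for RNA-triggered strand displacement.

2. Build the opposite layout too, with the same aptamer and a trigger to match. This assay uses a different temperature and readout, so neither that ranking nor that ratio can be assumed.

3. Add an intact promoter and trigger-free samples of both layouts. These show the speed without a nick and the background signal.

4. Run everything at 37 °C with equal gene concentrations, equimolar trigger and one enzyme batch, so that differences reflect the design.

5. Record onset delay and half-time from complete curves. Once the signal saturates, a slow gene can look as good as a fast one.

6. Adopt whichever layout responds sooner in this test. If they match, keep the template nick and tune the timing through gene concentration.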